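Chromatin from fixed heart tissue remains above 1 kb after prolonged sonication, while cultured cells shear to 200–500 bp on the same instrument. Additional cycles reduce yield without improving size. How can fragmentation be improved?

The likeliest problem is incomplete release of nuclei, because cross-linked myofibrils and matrix shield chromatin from sonication. Pulverize frozen tissue, fix in 1% formaldehyde for 10 minutes at room temperature, and quench with glycine. Dounce in cold hypotonic buffer with 0.5% NP-40, filter at 70 µm, and pellet the nuclei. Shear about 25 mg of tissue's worth in 300 µl with 0.5–1% SDS, keeping it cold, then dilute to 0.1% SDS for the IP.

Check a DAPI-stained aliquot first. Nuclei trapped in fibers need more homogenization, whereas clean nuclei that resist shearing suggest overfixation, so try 5 minutes. Always reverse cross-links and treat with RNase and proteinase K before sizing, since residual cross-links inflate apparent length.

For stubborn or already fixed samples, use titrated micrococcal nuclease before adding SDS, followed by brief sonication.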